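A total overstates the ingredient it is named for whenever other things feed into it. I met this twice in today's reading.

X-ray scattering can measure the metal in peptide clumps formed in excess metal salt. Calling all of it peptide-bound can give far too many ions per peptide, probably because salt also accumulates in the clumps. Subtracting a matched salt solution doesn't help.

Seaweed chemists precipitate alginate, a gelling polymer, with calcium and weigh the pellet. After a mild extraction, much of that pellet can be other material, so the yield is inflated. Both measurements need an analysis of what is actually there.

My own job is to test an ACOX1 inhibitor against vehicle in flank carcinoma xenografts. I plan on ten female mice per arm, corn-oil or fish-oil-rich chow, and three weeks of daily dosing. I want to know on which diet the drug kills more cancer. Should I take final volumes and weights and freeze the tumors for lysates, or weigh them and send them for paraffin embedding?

I would be letting a whole lump stand for one of its contents, and that content can dwindle while the others keep the total up. The tumor is my pellet, living cancer is my alginate, and fluid, necrosis and stroma are the extras. Vehicle tumors, like the salt blank, needn't contain the same extras. Unlike the chemists, though, I would end up too pessimistic, since overstating the surviving cancer understates the drug.

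On fish-oil-rich diets, ACOX1 inhibition can deplete cancer cells without measurable shrinkage, apparently because fluid, dead tissue and possibly stroma fill the space. The evidence is limited, but grinding the tumors would destroy my chance to look, so I'll embed. I'll weigh each tumor, bisect, drain and reweigh it, then scan complete sections at three or more levels. Efficacy will rest on the non-necrotic, pan-keratin-positive fraction of tissue multiplied by drained weight, with size and weight alone secondary.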